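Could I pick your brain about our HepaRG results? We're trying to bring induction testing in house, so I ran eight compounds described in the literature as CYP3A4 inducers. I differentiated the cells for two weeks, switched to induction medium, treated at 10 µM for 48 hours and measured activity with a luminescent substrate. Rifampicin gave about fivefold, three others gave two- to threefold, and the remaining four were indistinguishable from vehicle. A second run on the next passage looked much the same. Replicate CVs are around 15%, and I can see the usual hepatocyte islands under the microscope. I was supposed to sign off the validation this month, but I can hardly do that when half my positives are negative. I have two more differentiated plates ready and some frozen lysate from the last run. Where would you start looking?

I'd start with CYP3A4 mRNA in that frozen lysate, provided it was stored in a way that preserves RNA. My best bet is that some of your negatives induce the enzyme but also inhibit it, which an activity assay can't distinguish from no effect. Ritonavir and troleandomycin are classic examples, so check your four for reported inhibition. If mRNA is up while activity is flat, make mRNA your primary endpoint, as ICH M12 recommends. Washing before adding substrate reduces reversible inhibition, but won't undo inactivation.

The next likeliest cause is that 10 µM is too low. Phenobarbital needs roughly 500 to 1,000 µM, and phenytoin and carbamazepine often need 50 to 100 µM for a clear response. Check the concentrations in the original papers, and that the evidence came from human cells.

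Third, your window may be too narrow for weak inducers. With rifampicin at fivefold, a compound giving 20% of its response reads only 1.8-fold. Differentiation levels of DMSO raise basal CYP3A4, so allow two to three days in low-DMSO medium before dosing and keep vehicle at 0.1%. Subtract cell-free background, and use luciferin-IPA if you aren't already, as it is the most selective of the luminescent substrates. The repeatability and morphology give me little reason to blame the cells.

Use one plate for the four negatives at four or five concentrations spanning their published active ranges, with vehicle and rifampicin, renewing daily for 48 hours. Wash, run the non-lytic activity assay, then harvest the same wells for RNA, checking viability in parallel wells. Also add each compound to spare rifampicin-induced wells for just the last hour and the substrate incubation. A drop in signal shows inhibition, even if your old lysate is unusable.

Keep the second plate to confirm all eight under the revised conditions, with acceptance criteria written beforehand, and sign off on that. If any remain negative by mRNA at an adequate concentration, try them in primary hepatocytes and document any difference as a limitation of the model.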